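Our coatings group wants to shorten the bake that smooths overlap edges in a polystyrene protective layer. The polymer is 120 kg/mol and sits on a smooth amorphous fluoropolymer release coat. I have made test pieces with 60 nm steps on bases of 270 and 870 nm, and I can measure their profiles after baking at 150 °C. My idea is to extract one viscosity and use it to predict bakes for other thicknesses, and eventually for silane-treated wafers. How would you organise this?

You need a slip length b as well as a viscosity. On your release coat, polystyrene above roughly 100 kg/mol slips with b near 300–350 nm, even during gentle levelling. A viscosity fitted without slip would be too low by a factor that changes with thickness, spoiling your predictions.

First, estimate b. Your chains have N = 120,000/104 ≈ 1,150 monomers. Calculate b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n, then combine them as 1/b = 1/b_ideal + 1/b*. Use monomer size a = 0.3 nm, entanglement length Ne = 517 and n = 0.45 adsorbed chains per chain cross-section, keeping all three together. You get about 295 nm, close to the 345 nm plateau whose scale comes from aNe. Tens of nanometres would be right only for short chains, while dewetting values would be far too large.

Second, schedule trial bakes by dividing no-slip times by F ≈ 1 + 3b/h₀, with h₀ equal to the base plus half the step. Your shallow steps should smooth about four times faster on the thin base and twice as fast on the thick one.

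Third, bake a duplicate on bare silicon next to each piece. Fit it with b = 0 to find v, the surface tension over viscosity. Hold v and the measured thicknesses constant, and adjust only b for the coated piece, numerically solving:

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]

Without the duplicate, slip and lower viscosity look much alike.

Finally, verify that different bake times collapse against x/t^(1/4) and that both bases yield one b. This model assumes b is small relative to thickness and may understate it by up to about 30%. Persistent failure to collapse after the initial transient suggests trying a strong-slip model.

Evidence for silanes is thin, so repeat the silicon calibration for those wafers. Also expect the plateau to fail in much faster flows, when the pressure gradient times the fourth power of the radius of gyration approaches kT.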